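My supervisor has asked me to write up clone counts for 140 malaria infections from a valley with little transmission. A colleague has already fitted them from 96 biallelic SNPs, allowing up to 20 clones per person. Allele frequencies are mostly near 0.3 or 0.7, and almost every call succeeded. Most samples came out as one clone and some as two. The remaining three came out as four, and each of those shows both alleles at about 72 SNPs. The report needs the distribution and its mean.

The step that matters most is to hold the highest estimates against their heterozygous calls. For m unrelated clones, the expected heterozygous fraction is the average of 1 − p^m − (1 − p)^m over called loci, where p is allele frequency. With p = 0.3 and m = 4, that is 1 − 0.0081 − 0.2401, or about 0.75. These three samples show 72/96 = 0.75. Their genotypes support their estimates.

I look there because a generous maxCOI in THE REAL McCOIL's categorical method can cause trouble at low transmission. Single-clone samples with no heterozygous calls sometimes receive estimates in the teens, particularly when many calls are missing or show the minor allele. That behaviour is known from simulations, and the remedy is a cap based on independent local genotyping. Here the only high estimates belong to richly heterozygous, well-called samples, and everything else is one or two. Nothing has run toward the cap, so I will use the fit as it stands.

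The rest is the ordinary write-up.

1. I will state the number of infected, genotyped samples. With 140 and nearly complete calls, the loci comfortably clear the default minimum of 20.

2. I will read the routine convergence output and record the cap and starting value so that the fit can be reproduced.

3. I will list each sample's estimate and credible interval beside its fractions of missing, heterozygous and homozygous minor-allele calls.

4. I will tabulate how many samples have each clone count, then sum the estimates and divide by 140 for the mean.

5. I will describe the three samples as mixed infections of about four clones, allowing that neighbouring counts give similar heterozygosity.

All three stay in the mean. Removing them, or forcing them down to two because transmission is low, would erase complexity that the calls plainly show.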